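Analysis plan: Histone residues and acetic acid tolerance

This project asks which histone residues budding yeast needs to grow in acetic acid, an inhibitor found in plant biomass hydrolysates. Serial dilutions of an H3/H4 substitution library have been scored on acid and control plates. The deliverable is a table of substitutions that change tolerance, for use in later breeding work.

Screen scores will serve only to nominate candidates. Replicate plates and marker checks cannot separate the effect of a substitution from diploidization or a secondary mutation in the same stock. The primary analysis will therefore use rebuilt strains, in which even large effects may disappear or intensify.

1. Each stock will be examined by flow cytometry, with haploid and diploid references, before it is crossed. Mating ability will not count as evidence, because diploidized stocks retain it. If no cytometer is available, we will dissect a pilot cross to wild type beside a control cross. Heavy spore death across genotypes will exclude the stock from breeding.

2. For an early indication, we may introduce the mutant plasmid into a haploid deleted for both H3-H4 loci and remove the covering wild-type plasmid. A negative result will be recorded as inconclusive, because copy number can affect growth.

3. Every allele in the final table will be integrated afresh. The recipient will be a haploid with one intact H3-H4 locus and a different marker replacing the other. Transformants must gain the cassette marker, lose the resident marker, and pass flanking PCR and sequencing. The second locus deletion will then be crossed in.

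4. A wild-type control will be constructed by the same route. All isolates will be checked for ploidy and frozen promptly. Several independent isolates per allele will be scored with and without acid, so that general sickness is not counted as acid sensitivity.

5. An effect will be assigned to a substitution only if it recurs in these isolates and segregates with the allele. Other effects will be reported as observations on library strains.

Evidence on how often library phenotypes mislead is thin, so we will assume no error rate. Disagreements will be reported without assigning a cause, since dosage, background and acquired mutations could each contribute.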